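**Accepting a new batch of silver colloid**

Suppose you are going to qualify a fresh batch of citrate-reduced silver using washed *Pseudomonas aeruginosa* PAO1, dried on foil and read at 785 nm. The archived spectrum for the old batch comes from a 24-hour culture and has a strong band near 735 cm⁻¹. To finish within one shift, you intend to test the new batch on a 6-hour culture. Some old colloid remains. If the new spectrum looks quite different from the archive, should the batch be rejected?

Rejecting it could mean discarding good colloid over a difference in culture age. Pyocyanin dominates the spectrum of washed, dried PAO1 at 6 hours, whereas it is insignificant at 3 and 24 hours. The blue-green colour of a 24-hour broth does not tell you which pattern the cells will give.

**Compare both batches on the same harvest.** This matters more than any other step.

1. Start a culture at OD 0.15. The timing may differ in your medium, so sample at 3, 6 and 24 hours.
2. Adjust each harvest to OD 0.3. A five- to tenfold rise from a few times 10⁸ CFU/mL can itself change the band pattern.
3. Take a 1 mL portion for each batch, spin at 9,000 × g for 3 minutes and wash three times in water. Keep the last wash.
4. Mix one pellet with 80 µL of old colloid and the other with 80 µL of new. Spot 10 µL drops on aluminium foil within 10 minutes and air dry for 90–180 minutes.
5. Filter the last wash at 0.22 µm, mix 60 µL with 80 µL of each colloid and dry likewise. Prepare a blank and a pyocyanin standard for each batch too.
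6. Measure the dried rings with a spot about 60 µm wide, and repeat the comparison on three separate days.

**Read the controls first.** Pyocyanin that appears only with cells is cell-associated and is no fault of the silver. If it is also in the wash, wash more and retest. Where it is absent, compare the pattern with nucleobase standards. Unexpected bands in the new blank point to the colloid or its handling.

Accept the batch if its blank is satisfactory and it performs like the old one on matched cells. Write one harvest time and OD 0.3 into the acceptance procedure, and archive a reference made that way.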